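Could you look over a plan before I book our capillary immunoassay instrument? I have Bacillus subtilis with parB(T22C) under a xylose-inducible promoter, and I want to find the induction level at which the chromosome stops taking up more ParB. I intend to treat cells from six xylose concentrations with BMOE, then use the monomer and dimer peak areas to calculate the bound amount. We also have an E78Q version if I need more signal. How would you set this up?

Taking the dimer peak as bound ParB is the natural approach, but that peak counts closed gates, whichever instrument detects it. With normal hydrolysis, much of the ParB at parS appears to be open, and cellular T22C dimer is barely detectable. A flat curve could look like saturation while association is still rising. Please leave E78Q out too. It closes largely without parS, so its dimer could rise with expression even if loading did not.

Use the capillary instrument to measure total ParB at each dose. From the same cultures, perform ChIP-qPCR with anti-ParB serum, measuring recovery over input at the parS sites, their flanks and a distant locus. Induce a strain lacking parS in parallel for your baseline, and make sure the antibody is not limiting.

Extra ParB may spread outward without raising the peak, so also sequence the samples with a spike-in. Integrate background-subtracted signal across each entire enriched region, and plot that relative occupancy against total ParB to look for a plateau. Finally, check the trend by imaging fluorescent ParB in foci.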